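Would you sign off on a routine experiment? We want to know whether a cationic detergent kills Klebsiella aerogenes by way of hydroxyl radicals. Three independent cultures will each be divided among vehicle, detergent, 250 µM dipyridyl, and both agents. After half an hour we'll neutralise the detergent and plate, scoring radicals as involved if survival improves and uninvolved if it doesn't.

One of your outcomes draws its meaning from a manipulation that nothing in the design confirms. When a protective agent fails to help, its target may be irrelevant, or the agent may be misbehaving under that particular stress. Survival alone cannot distinguish these.

Your fourth tube is the only place where chelation meets membrane damage, so the other three cannot certify it. Radicals could remain abundant there while you score them as uninvolved.

Although benign by itself, dipyridyl can worsen killing by a membrane-active compound in E. coli, with more DNA breaks and a stronger radical signal. Other groups see protection with other compounds, so treat this as something to check in your species.

I'd sign after two changes. First, add 500 µM chelator with and without detergent, and read all six conditions by flow cytometry with and without hydroxyphenyl fluorescein. Interpret a lack of rescue only if the co-treated signal falls. Second, compare detergent killing in air and without oxygen, omitting dipyridyl. Use anaerobic starters and purged medium, and confirm that an obligate aerobe won't grow.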